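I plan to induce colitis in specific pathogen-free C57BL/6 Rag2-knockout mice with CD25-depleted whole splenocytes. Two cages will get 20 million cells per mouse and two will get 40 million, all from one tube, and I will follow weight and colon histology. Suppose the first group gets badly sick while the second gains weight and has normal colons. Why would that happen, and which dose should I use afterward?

That is the outcome you should expect. In these hosts, 20 million cells cause severe colitis and 40 million prevent it. Drawing from one tube fixes the proportions, but the result depends on absolute numbers.

Three things must coincide for protection: plenty of conventional CD4 T cells, B cells, and the CD25−Foxp3+ regulatory cells that your depletion misses. Both groups receive the last two. Doubling takes the conventional pool from about 3 million, which is too few to protect, to about 6 million, which is enough.

How the three cooperate is unsettled. Protected animals do accumulate more regulatory cells converted from conventional ones, and that might be the cause. Alternatively, competition among T cells and restraint by B cells might hold back effector expansion.

Your choice is the same either way. Inject 20 million intravenously, with close monitoring and humane endpoints, since that dose kills most recipients in four to five weeks. If you later need more T cells, deplete B220+ cells as well as CD25+ cells and give 20 million of what remains.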